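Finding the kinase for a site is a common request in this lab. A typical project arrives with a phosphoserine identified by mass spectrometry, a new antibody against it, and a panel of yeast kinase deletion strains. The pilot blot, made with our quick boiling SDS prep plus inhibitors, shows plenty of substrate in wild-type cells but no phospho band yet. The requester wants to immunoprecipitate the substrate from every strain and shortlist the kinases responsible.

The screen needs a trustworthy wild-type signal, so test the extraction before starting. Hot SDS can eliminate a phospho band despite inhibitors and leave the substrate visible. Immunoprecipitates of such extracts could all be blank, whichever kinase was missing.

1. Divide one wild-type culture in two, spin at 4°C and freeze immediately in liquid nitrogen. A shared culture excludes differences in growth.
2. Put one pellet through the quick prep, which provides the reference.
3. Suspend the other in about 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100 and 50 mM NaF with protease inhibitors. Break it with 0.5 mm glass beads in three one-minute bursts, chilling between bursts, and aim for 5 µg/µl. This is the key step, since it opens cells without hot SDS.
4. Add SDS loading buffer to the bead lysate. Hold half unheated and heat half at 95°C for five minutes. The two preps differ in several ways, and this isolates heating.
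5. Run about 50 µg of each sample on one gel and probe with both antibodies. Dividing phospho by total signal corrects for substrate recovery, although it does not give occupancy.
6. Choose the preparation. If only the unheated half has a band, screen without heating. If both halves have it, use beads and suspect another feature of the quick prep. If neither does, add phosphorylated recombinant substrate before lysis to check recovery, then consider enrichment and growth conditions.
7. Verify the band, since a cross-reaction would misdirect the screen. It should be missing from a viable site mutant and from excess unphosphorylated recombinant protein, and should shift with a tag.
8. Process the whole panel the chosen way, and shortlist strains with reduced ratios.

This precaution rests on one site and one antibody, and the heating and spike-in checks are unvalidated. Native lysates can retain phosphatase activity, so prefer hot SDS wherever it works as well.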